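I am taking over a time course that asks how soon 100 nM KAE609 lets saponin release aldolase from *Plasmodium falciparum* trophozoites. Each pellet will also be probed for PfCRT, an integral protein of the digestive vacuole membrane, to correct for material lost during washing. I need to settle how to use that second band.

A rushed reading of such blots can mistake lingering cytosolic enzyme for an organellar pool, because aldolase can be gone at 100 nM before release is complete. If I were assigning a location, I would run 0, 100 nM and 1 µM for 2 h and go by the top dose.

But PfCRT is embedded in membrane and pellets however much cytosol drains away. I am only asking it to track recovery. I will stay at 100 nM and plot the aldolase-to-PfCRT ratio against time.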